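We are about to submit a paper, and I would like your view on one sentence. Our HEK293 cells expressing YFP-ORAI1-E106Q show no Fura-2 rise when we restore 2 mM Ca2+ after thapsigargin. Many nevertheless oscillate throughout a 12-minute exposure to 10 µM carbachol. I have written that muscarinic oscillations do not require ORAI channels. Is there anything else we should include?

Hold that sentence until you have a true zero-entry control. Influx too small for Fura-2 to detect probably can sustain spiking, so your add-back does not establish complete block. E106Q may only partly inhibit HEK293 oscillations, although it largely stops them in HSG salivary cells.

Record carbachol responses from control, E106Q and ORAI triple-knockout cells side by side in 2 mM Ca2+, then add 5 µM Gd3+. If the knockouts fall silent early and Gd3+ stops your mutant cells, write instead that residual ORAI entry probably sustained the oscillations.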